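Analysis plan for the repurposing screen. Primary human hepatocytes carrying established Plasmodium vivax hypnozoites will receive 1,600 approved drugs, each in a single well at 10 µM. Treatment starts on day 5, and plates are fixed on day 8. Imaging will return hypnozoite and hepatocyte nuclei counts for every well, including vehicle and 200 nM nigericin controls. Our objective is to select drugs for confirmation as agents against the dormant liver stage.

Two groups will advance: nontoxic drugs exceeding 75% inhibition, and drugs causing at least 20% nuclei loss, whatever their hypnozoite counts. The second group will be labelled unresolved and retested at 1 and 0.1 µM, with nuclei recounted. Ranking on inhibition alone could discard selective drugs, because damaged parasites remain countable until cleared, and clearance appears to require healthy hepatocytes. Counts can therefore rebound at toxic doses. We will accept only reproducible inhibition without nuclei loss. The yield of this retest is unknown, and we expect most candidates to prove nonselective.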